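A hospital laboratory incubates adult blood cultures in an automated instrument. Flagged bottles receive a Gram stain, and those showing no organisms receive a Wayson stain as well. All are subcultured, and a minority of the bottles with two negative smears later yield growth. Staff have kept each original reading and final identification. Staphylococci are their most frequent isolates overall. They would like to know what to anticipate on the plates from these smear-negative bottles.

Question 1. Which group should staff provisionally expect, and why?

They should expect yeasts, principally Candida albicans, at around half of the isolates. Staphylococci are plentiful but rarely overlooked. Wayson recovers most Gram-negative bacteria missed initially, yet few of the missed yeasts. These differences can outweigh prevalence, so two negative smears cannot exclude candidemia.

Question 2. How can they work out their own figures?

They should take at least a year of first readings, omitting quality controls. For each group, keeping C. albicans separate, they count those found by Gram (G), by Wayson alone (W) and by neither (M). The rescue rate is W/(W+M), and the double-miss rate is M/(G+W+M). Dividing a group's M by the total M gives its expected share of the growth.

Question 3. Will the answer apply elsewhere?

For a different patient mix, they can multiply the new prevalences by the double-miss rates and rescale to 100%. Evidence for the provisional half is narrow, however, and children, other bottles or other stains need their own counts. If the ranking remains uncertain, they should pool additional years.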